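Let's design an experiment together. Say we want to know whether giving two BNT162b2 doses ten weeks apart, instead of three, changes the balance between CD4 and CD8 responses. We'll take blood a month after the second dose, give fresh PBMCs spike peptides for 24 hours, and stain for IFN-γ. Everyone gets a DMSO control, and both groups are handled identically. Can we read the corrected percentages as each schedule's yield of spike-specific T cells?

Before you say yes, think about who is making the cytokine. Look in that well at eight hours, and it's conventional T cells alone. Come back at 24, and most of the producers are bystanders, such as MAIT cells, γδ T cells and NK cells. They need IFN-γ receptor signalling to join in, and they need peptide recognition to have happened in the culture. Your DMSO well has no peptide, so it can't subtract them. Would CD69 help? No, activated MAIT cells have that too.

Now, you may say that we treated both groups alike. But equal handling doesn't make a bystander spike-specific. Any that sit in your CD4 or CD8 gate get credited to the dosing schedule as specific cells.

If you were stuck with 24 hours, you could take CD3+ cells, remove the TCRγδ+ ones, remove the Vα7.2+ CD161-high ones, and then gate CD4 and CD8 in every well. But we're still planning. So we stimulate both groups for eight hours, block secretion for the last four, subtract DMSO, and compare those numbers.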